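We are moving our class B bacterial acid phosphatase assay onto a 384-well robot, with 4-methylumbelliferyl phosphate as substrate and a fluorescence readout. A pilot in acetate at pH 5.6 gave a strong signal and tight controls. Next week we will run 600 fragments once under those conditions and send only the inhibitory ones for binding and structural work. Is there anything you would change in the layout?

I would duplicate the whole library at pH 8. Changing the detector does not change the enzyme's chemistry, and fragments that appear weak or activating in acid may inhibit under mildly alkaline conditions. Retesting only your acidic hits would never recover them.

Dispense sister plates in pH 5.6 acetate and pH 8 Tris, with identical additives. Find a linear reaction window for each, allowing the slower plates longer. Methylumbelliferone fluorescence also depends on pH, so finish both sets with an alkaline stop that brings them to the same final pH. Include enzyme-free and product-only wells containing fragment to catch fluorescence and quenching artefacts.

Normalise background-corrected rates to solvent controls on the same plate. Forward every fragment that inhibits on repeat in either set, labelled with that pH, and do not merge the scores. Titrate activators in both. Confirm hits with substrate series and a different buffer.

The evidence for this behaviour is limited and comes from a colorimetric substrate, so the sister plates are also your check on how much it matters here.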